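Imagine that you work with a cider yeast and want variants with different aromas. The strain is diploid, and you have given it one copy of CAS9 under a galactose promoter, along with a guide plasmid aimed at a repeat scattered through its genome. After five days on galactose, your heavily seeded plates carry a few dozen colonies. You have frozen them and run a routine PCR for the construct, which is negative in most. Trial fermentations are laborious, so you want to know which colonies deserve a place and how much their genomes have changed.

Give the negative colonies a place alongside the others. It is natural to suppose that they lacked Cas9 from the start and were never cut. But breaks in dispersed repeats make loss of heterozygosity and aneuploidy hundreds of times more frequent or more, and both can carry away your only CAS9 copy. The cutting probably opened the exit, and the cells that took it were already altered. Spontaneous loss rates tell you little about them.

Once the gene and its protein are gone, though, cutting ends. Your five days have probably bought what an afternoon would have, around three changes per clone apart from aneuploidy.

Now take the work in order. Confirm each CAS9 genotype. Cure the clones of the guide plasmid, because glucose does not fully silence any remaining CAS9. Then sequence a handful against the parent. List whatever removed CAS9 in its own column, since you selected for it.

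When one chromosome end is deleted and another is duplicated, score the pair as a single possible rearrangement. Use chromosome gels or long reads to verify it and to catch balanced exchanges. Check that deletions and duplications almost always break at your repeat. Tracts of lost heterozygosity usually end elsewhere, and that is insufficient reason to blame the guide.

For your next batch, give two to four hours of galactose and then glucose. Most cells should live, whereas continuous exposure requires about a thousandfold more cells for equally altered clones. If you need a rate, divide events by clones in the short treatment, treating it as one division. Persisting Cas9 makes that approximate, and the five-day clones have no known exposure at all.

The supporting evidence is narrow, and your strain and guide may behave differently. Compare a few clones from each treatment before filling the fermenters.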